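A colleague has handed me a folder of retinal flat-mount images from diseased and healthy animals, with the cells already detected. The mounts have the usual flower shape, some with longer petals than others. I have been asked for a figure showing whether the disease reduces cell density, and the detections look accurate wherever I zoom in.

My first impulse is to divide each count by its mount's area, but what would a short petal do to that number? If its tip was cut away, I have lost the tissue with the fewest cells, and the remainder looks denser. Should diseased retinas be more fragile, that could cancel a real deficit. I can't fall back on totals, because the missing tips took some cells with them.

So I need the same piece of retina from everyone. I'll locate each optic disc, use a single spatial scale, and ask whether superior was marked. If it was, I'll orient the mounts, close the relief cuts ring by ring, and intersect all the masks. Otherwise I'll use tissue within the largest radius around the disc that every mount preserves. Each animal gets one number: cells in that region divided by its tissue area.

I don't know how much this will matter here, so I'll plot whole-mount values alongside and compare areas between groups. I'll also examine the petal tips, since small eyes or shrinkage could explain short petals. My caption must say that the outer retina was excluded.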